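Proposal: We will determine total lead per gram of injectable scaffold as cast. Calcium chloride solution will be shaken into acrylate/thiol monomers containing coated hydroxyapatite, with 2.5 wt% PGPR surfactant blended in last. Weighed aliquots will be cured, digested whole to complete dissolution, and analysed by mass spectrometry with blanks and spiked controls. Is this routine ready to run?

Review: A small dose of one stabilizer follows another onto droplets already coated, and late arrivals can be shut out. Here that can leave pores closed, probably because particle shells obstruct the PGPR. For an open foam one would try adding it, diluted in monomer, before the last water, and verify by microscopy, since results vary among labs.

Your casts may well cure closed, which would matter in a leaching test. Complete digestion, however, destroys every wall, and the same ingredients contribute the same lead in any order. Final addition also preserves emulsion stability for sampling. Go ahead and weigh, cure and digest as written.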